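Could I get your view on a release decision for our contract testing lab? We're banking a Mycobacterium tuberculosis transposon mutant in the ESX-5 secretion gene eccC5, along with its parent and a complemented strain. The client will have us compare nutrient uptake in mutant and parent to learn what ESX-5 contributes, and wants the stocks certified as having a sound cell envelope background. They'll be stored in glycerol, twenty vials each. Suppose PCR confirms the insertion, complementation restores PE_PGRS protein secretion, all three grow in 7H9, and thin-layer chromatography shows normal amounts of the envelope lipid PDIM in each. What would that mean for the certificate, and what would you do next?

It helps to ask what each check establishes. PCR places the transposon, and restored PE_PGRS secretion ties the secretion defect to eccC5. That makes an effect on neighbouring genes an unlikely explanation for the defect. Glycerol storage and twenty vials are routine. None of this, however, tells us whether the envelope is a sound barrier.

Now consider how the mutant came to exist. ESX-5 is normally needed for growth in slow-growing mycobacteria, apparently because its substrates help nutrients cross a very tight outer membrane. A leakier envelope can relieve that need. Growth in 7H9 therefore needs explaining. The insertion might leave some function, but the mutant might also have survived because its envelope was already permeable.

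If that change arose during mutant isolation, the mutant and complemented strain would both differ from the parent, and the client could mistake its effects for those of ESX-5. If it was already in the parent, all three would share it. They would agree nicely with one another while nutrients bypassed the very route being studied. Only an outside reference would expose that.

Does normal PDIM settle the matter? It excludes the commonest culprit, loss of PDIM synthesis during culture. But chromatography of a whole-cell extract shows that the lipid is made, without showing that it reaches the outer membrane. A transport defect in mmpL7 or lppX could pass this check, as could an unrelated leak. We need to measure the barrier itself, and vancomycin is useful because an intact envelope largely excludes it.

Bank the vials, but hold the envelope certificate. A permeable background is unproven, though I think it a substantial risk. First, compare vancomycin susceptibility in all three with an independent, low-passage wild type of the same lineage. Second, sequence all three against that reference for envelope mutations. Certify only if the parent and complemented strain show a normal barrier and no strain carries a suspect secondary change.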